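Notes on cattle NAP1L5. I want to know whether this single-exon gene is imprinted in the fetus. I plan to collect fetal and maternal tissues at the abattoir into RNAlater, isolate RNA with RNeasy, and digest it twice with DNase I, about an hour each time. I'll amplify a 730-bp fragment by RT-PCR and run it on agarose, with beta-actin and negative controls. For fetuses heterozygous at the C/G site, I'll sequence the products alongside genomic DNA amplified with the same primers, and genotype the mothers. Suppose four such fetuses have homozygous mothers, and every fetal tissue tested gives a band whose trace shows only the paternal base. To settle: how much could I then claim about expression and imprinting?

With a single-exon gene, the first thing to consider is that genomic DNA gives the same 730-bp product as cDNA, so a band alone cannot establish expression. Your sequence result answers this, though. DNA from a heterozygous fetus carries both alleles, and your genomic traces show that these primers amplify both. If residual DNA supplied much of the product, you would see the maternal base too. A stray template molecule might give one allele by chance, but would not pick the paternal one across tissues in four fetuses. Maternal blood or tissue would also add the maternal base. After two DNase digestions, contamination is an implausible explanation, although a no-RT reaction is worth including among your negatives, especially for maternal tissues and homozygous fetuses, which lack this internal check.

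The other possibility is a sequence variant that silences one allele regardless of which parent supplied it. If C is paternal in some fetuses and G in others, that explanation largely disappears. If all four inherited the same paternal base, it remains formally possible, but it requires near-complete silencing in every tissue tested. Imprinting is much likelier, particularly as NAP1L5 is paternally expressed in mice and humans. You do not need the sires, because a homozygous mother identifies the paternal allele in her heterozygous fetus.

You could claim that NAP1L5 is transcribed in the fetal tissues tested and shows paternal expression, providing good evidence that it is imprinted in cattle at those stages. Report which base was paternal in each fetus. Describe maternal expression as undetectable by sequencing, since a trace can miss a minor allele below roughly 10 to 20%. The bands would not establish relative expression levels, and the imprinting claim would not extend to untested tissues or adults.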